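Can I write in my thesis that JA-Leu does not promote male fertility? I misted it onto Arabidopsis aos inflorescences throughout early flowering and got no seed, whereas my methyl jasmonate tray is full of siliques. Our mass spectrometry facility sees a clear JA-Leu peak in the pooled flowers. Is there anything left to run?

Run JA-Ile by exactly the same route, and interpret your negative only if it reproducibly restores seed set. Although it is the known hormone, it essentially fails as a spray. Free jasmonic acid works poorly and methyl jasmonate works reliably, so your fertile tray cannot vouch for a conjugate. Neither can the peak, because pooled flowers do not reveal what entered young anthers. The evidence is sparse, and this control checks it under your conditions. If both conjugates fail, write "inconclusive" and change the delivery or readout.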